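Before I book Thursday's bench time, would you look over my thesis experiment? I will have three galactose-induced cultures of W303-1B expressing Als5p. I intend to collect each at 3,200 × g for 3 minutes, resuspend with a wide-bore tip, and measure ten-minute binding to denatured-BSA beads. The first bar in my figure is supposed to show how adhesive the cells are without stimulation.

Drop the collection step. Even with gentle resuspension, that spin raises these cells' initial adhesion and aggregation about 1.7-fold, so your first bar would already include a handling effect.

Grow all three cultures in selective synthetic medium with their supplements, 2% galactose and 50 mM MOPS at pH 5.5. Once the OD reaches at least 1.0, gently pipette triplicate 1 ml portions into assay tubes. Add one bead per ten cells and shake for 10 minutes at 170 rpm and 24°C. Plot the binding of these never-centrifuged cells as your first bar.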